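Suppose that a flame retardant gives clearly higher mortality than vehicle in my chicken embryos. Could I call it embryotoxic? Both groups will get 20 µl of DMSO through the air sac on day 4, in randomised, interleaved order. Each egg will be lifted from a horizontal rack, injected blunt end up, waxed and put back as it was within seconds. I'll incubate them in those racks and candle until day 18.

Many would worry about DMSO toxicity, but your controls receive the same volume. A subtler issue with dosing specimens in sequence is that some may linger longer beside concentrated liquid, so that handling imitates a treatment effect. In early eggs, a few minutes upright reportedly increases deaths, probably because the embryo floats beneath the solvent in the air sac.

That false signal needs eggs to be left standing after injection. Yours are on their sides again within seconds and remain so, which is the handling under which this method works, with vehicle losses typically around a tenth or less.

You can therefore take the result at face value. Run the experiment as planned, compare the proportions dead, and report the difference with its confidence interval. A clear excess would support embryotoxicity at that dose and by that route.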